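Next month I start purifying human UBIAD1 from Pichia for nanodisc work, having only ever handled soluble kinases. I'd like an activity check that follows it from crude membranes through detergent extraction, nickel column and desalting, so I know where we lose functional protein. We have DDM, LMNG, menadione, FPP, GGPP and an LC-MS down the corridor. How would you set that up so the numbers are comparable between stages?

I'd dilute every fraction into one fixed assay mix, measure MK-4 by LC-MS, and track both total activity and activity per amount of UBIAD1. The big difference from kinases is that detergent and lipid change the rate, so they must match across samples.

1. Establish the assay on crude membranes. Try 100 µL containing 50 mM Tris, 20 µM menadione, 50 µM GGPP and 2 mM fresh DTT to reduce the menadione. Incubate for 30 minutes at 30 °C in dim light. With GGPP, added magnesium can inhibit UBIAD1 in membranes yet help the purified enzyme. Neither effect is certain in your preparation, and the pH optimum varies too. Test 0, 0.1, 1, 10 and 30 mM magnesium chloride and pH 7 to 9 on membranes and a pilot desalted sample, then fix one condition where both work. If their optima differ, also assay each at its own, so you don't mistake a changed requirement for lost enzyme. Skip FPP, which gives MK-3 and can respond differently to magnesium.

2. Compare small extractions in 1% DDM and 1% LMNG, ideally with and without 0.1% cholesteryl hemisuccinate. Purify in whichever preserves more activity, at about 0.03% DDM or 0.005% LMNG.

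3. Sample the membranes, the detergent mixture before spinning, supernatant, pellet, flow-through, wash, eluate and desalted pool, recording every volume. The unspun sample separates detergent damage from poor extraction.

4. Dilute each at least twentyfold into the assay, topping up to identical detergent, salt, magnesium and imidazole, with about 0.1 mg/mL phospholipid throughout. Run two dilutions in duplicate to check linearity, plus membranes without detergent.

5. Stop with two volumes of ethanol containing deuterated MK-4 or vitamin K1, extract with hexane, dry and redissolve in methanol. Use extracted standards, and APCI if available. Spike MK-4 into crude and clean blanks to check that they respond equally.

6. Include empty-vector membranes and a single-use aliquot of reference membranes in every run. Assay fractions fresh, since they tolerate freezing differently, and quantify UBIAD1 by blotting a dilution series.

If activity and UBIAD1 fall together, look for the protein in your side fractions. If the protein remains but activity falls, suspect lipid stripping, and try shorter washes with added lipid. Should everything go quiet in detergent, reconstitute a portion of each fraction into liposomes before giving up on it, as activity can return in a bilayer.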